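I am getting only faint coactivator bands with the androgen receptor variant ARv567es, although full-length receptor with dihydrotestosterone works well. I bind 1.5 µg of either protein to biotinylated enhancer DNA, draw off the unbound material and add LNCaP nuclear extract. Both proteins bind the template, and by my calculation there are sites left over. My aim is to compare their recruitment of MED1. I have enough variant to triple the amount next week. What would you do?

Coactivator recovery in these pulldowns can rise and then fall as receptor input increases, so faint bands may mean you already have too much variant. This can happen with sites left over and unbound protein drawn off, and two good DNA binders may need inputs several-fold apart. The evidence is too thin to predict your variant's behavior, so test less as well as more.

1. Lock in your template, extract, volume, incubation and washes, keeping agonist with the full-length receptor.
2. Perform full pulldowns with 0, 0.06, 0.125, 0.25, 0.5, 1, 2 and 4 µg of each protein.
3. Probe two established coactivators of both forms, naming one as the benchmark and leaving MED1 out of this choice. Include the shared receptor amino terminus and a receptor-independent loading control.
4. Give each receptor the smallest input that nearly maximizes benchmark signal above the zero lane, and confirm with the other coactivator. Go beyond the range if either extreme wins.
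5. Compare MED1 on one gel from three independent pulldowns, showing total recovery and (MED1 − zero-lane signal) / finally retained receptor.

Verify any difference one dose up and down, and by chromatin immunoprecipitation.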